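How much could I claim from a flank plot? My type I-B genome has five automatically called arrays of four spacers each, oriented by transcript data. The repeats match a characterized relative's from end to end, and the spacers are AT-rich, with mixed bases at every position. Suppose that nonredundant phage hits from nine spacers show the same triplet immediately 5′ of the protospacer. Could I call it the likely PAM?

Best answer: Machine-drawn boundaries in small arrays can be misplaced, probably because a few imperfect copies yield a clipped consensus. Every spacer then carries the same scrap of repeat, which penalizes true hits and can make you plot the wrong stretch of DNA.

For that to apply, your repeats would have to be short and your spacers would have to share an end. Yours are full length and variable respectively, which is exactly when the boundaries should be left alone. Nine independent spacers and the expected side for type I would be good support. Use the spacers as called, and report the triplet as the predicted PAM, pending an interference assay.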